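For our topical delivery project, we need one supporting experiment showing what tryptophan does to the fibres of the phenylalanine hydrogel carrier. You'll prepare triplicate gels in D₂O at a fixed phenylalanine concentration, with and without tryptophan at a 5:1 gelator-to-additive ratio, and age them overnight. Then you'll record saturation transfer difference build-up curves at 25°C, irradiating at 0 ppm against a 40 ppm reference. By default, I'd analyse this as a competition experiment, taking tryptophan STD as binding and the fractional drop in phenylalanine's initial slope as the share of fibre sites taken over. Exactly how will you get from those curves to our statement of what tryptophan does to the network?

Let's start with where the signal comes from. The fibres are too rigid to give sharp lines, so we saturate their broad resonances and observe dissolved molecules that have touched them and come off again. Phenylalanine's initial slope therefore depends on the amount of accessible fibre, the exchange rate, the efficiency of saturation transfer and the size of the free pool we divide by.

We can set aside direct irradiation, since neither amino acid has solution resonances near 0 ppm, and using initial slopes largely removes differences in longitudinal relaxation. Tryptophan STD then supports contact with something large, presumably the fibres, although it cannot tell us whether phenylalanine was displaced.

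Now suppose tryptophan occupies surface sites. Fewer phenylalanine molecules pick up saturation, and the slope falls. But suppose it instead hinders assembly or partly dissolves the network. We have less fibre and more free phenylalanine, and the slope falls again. Thicker bundles or slower exchange could do the same. Fixing total phenylalanine doesn't separate these cases, because our supposed ligand is also the material the binding sites are made of, and triplicates would simply reproduce the ambiguity.

We can resolve part of this in the same tubes by recording a fully relaxed proton spectrum against a concentration reference. Subtracting dissolved from total material gives the amount of each amino acid in the solid. If free phenylalanine rises, tryptophan has reduced the assembled material. We then multiply each slope by its free concentration and compare that with the amount of solid phenylalanine. If the drop disappears on this basis, fibre loss is enough to explain it. If it persists, surface accessibility or exchange dynamics have changed, with competition as one possible cause.

The default analysis risks reporting fibre loss as site occupancy, so we add the quantitative spectrum and drop the percentage of sites taken over. We state whether tryptophan contacts the network, changes how much phenylalanine assembles, and alters its saturation transfer beyond that.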